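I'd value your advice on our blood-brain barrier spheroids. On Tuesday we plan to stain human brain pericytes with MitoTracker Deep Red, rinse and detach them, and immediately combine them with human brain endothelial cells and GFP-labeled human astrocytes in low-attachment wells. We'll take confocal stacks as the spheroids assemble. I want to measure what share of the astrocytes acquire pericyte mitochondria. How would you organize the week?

Far-red signal in an astrocyte can come from dye alone. Pericytes that have had too little washout pass Deep Red passively to astrocytes, so assembling straight after staining risks overstating the exchange. In co-cultures of these cells, a 24-hour washout leaves virtually no passive staining, and the pericyte mitochondria are still visibly labeled. I would therefore begin on Monday.

1. On Monday, label the pericytes while they are attached, with 100 nM dye in complete growth medium for 20 minutes.
2. Rinse generously with PBS, follow with five washes of growth medium, and leave the flask in dye-free medium for about 24 hours. This wait is the change that matters most.
3. On Tuesday, rinse with PBS, trypsinize, spin down, and wash the pellet twice.
4. Count the cells and assemble the spheroids at your normal ratio.
5. Over the following days, use your stacks to find labeled mitochondria within GFP-positive cells. Position alone doesn't prove where they came from, so support your count with time-lapse recordings of mitochondria crossing from pericytes into astrocytes.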